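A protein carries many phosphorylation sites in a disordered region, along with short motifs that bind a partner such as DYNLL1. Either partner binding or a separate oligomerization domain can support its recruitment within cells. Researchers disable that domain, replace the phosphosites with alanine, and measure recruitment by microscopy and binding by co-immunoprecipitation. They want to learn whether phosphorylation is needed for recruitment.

Recruitment data arise from a chain of events: side chains make contacts, contacts at neighbouring motifs jointly hold the partner, and sufficient binding supports function. An alanine can disturb this chain without phosphate being involved.

The contacts extend beyond the consensus. DYNLL1 recognises three residues but holds about eight, so replacing a serine five positions upstream can weaken binding. A defect in a second motif adds to that loss. Oligomerization can hide the damage, but once it is disabled, even partial weakening may abolish recruitment. Mutating every site therefore risks exaggerating the role of phosphorylation. Each step below follows from this.

1. Because contacts define the risk, map whole footprints first. Without a structure, include each DYNLL1 anchor, at least five residues before its start and a short downstream margin. Count uncertain positions as inside.
2. Because the main mutant must preserve those contacts, place its alanines only outside the footprints. Conservative replacements and changes to kinase-recognition residues cannot be assumed safe inside.
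3. Because defects accumulate, test inside sites separately, both alone and combined. Keep one motif's flanking substitution out of the construct testing another.
4. Because redundancy conceals damage, measure function with oligomerization disabled. Compare function and binding with the parent and an anchor-disabled control, watching for intermediate binding.
5. Because phosphate-dependent binding should respond to the kinase, measure it before and after activation. No change points toward a directly altered binding site. Then compare unphosphorylated wild-type and mutant fragments, whose difference cannot involve phosphate.

A functional main mutant shows that the removed sites are dispensable for this readout, leaving retained sites untested. If function and binding decline together, phosphorylation remains unproven as the cause.

Support for direct flanking effects is narrow and partly inferred, which makes the fragment check valuable. Other partners need their own boundaries, and this precaution does not apply to partners that recognise the phosphate itself.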